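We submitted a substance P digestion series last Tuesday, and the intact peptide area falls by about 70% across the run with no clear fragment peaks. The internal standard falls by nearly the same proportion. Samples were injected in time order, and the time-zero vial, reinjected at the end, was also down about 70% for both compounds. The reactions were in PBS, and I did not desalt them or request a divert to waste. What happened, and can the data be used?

Most likely, PBS salts progressively fouled the source. The time-zero reinjection shows that sensitivity fell, so the raw decline isn't evidence of digestion.

Peptide to internal standard ratios may be usable if the late peaks remain well above noise. They suggest little or no cleavage, but I'd treat that as provisional, since weak fragments could have been missed.

1. Tell the facility about the PBS so they can clean the source.
2. Desalt leftover samples on C18 tips and divert the first minute or two to waste.
3. Rerun in random order, repeating a standard every five or six injections.

If the ratio stays flat, check the enzyme against a known substrate before repeating the digestion, ideally in a compatible volatile buffer.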